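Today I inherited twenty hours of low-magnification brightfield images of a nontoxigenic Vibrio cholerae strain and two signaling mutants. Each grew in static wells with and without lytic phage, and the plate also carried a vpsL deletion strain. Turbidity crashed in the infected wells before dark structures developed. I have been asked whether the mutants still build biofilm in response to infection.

These images arise from cells blocking light, whether or not matrix holds them together. After lysis, matrix-deficient cells can gather into large clumps absent from wild type. My instinct is to threshold generously so that I miss nothing, but that could make a defective mutant look normal.

The infected vpsL wells show me what to exclude, because that strain cannot make matrix polysaccharide. I will invert, normalize local contrast, blur, apply a fixed threshold, and median-filter. Then I will compare its objects with wild-type colonies across all twenty hours. If its clumps are distinctly larger, I will put an area ceiling between the two and use it everywhere. Biomass will be the summed inverted intensity of retained objects, with clumps tallied separately.

In reserved wells, I need infected vpsL near zero without losing merged wild-type or tiny mutant colonies. Neighboring ceilings should tell the same story. This rule has limited support, and my tuning could create a defect, so I want a matrix reporter to confirm the ranking. Overlapping sizes would send me to matrix staining.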